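A small purified protein domain with no known need for metal can have an unusually high melting temperature (Tm) that falls toward ordinary values after treatment with Chelex chelating resin. Melting only the untreated stock hides this dependence, so you can mistake the preparation's stability for the protein's own. Measure treated and untreated samples side by side before reporting a baseline Tm or a ligand-induced shift.

The likely reason is stray metal, since anything that preferentially binds the folded state raises Tm. Surface histidines and carboxylates can capture metal from reagents, and a pure, monomeric sample can still carry it. Zinc is one possibility, because it can appear in crystals without being added, but another metal could be responsible. Resin could also lower Tm by altering the buffer or the protein.

The drop occurs in the disulfide-containing cell-wall-binding domain of Trichophaea saccata GH24 muramidase, measured by nanoDSF at pH 7.5 and 8.5. Its thermal shift with triglycine survives treatment at pH 8.5, so a changed baseline need not invalidate ligand binding. Check before relying on untreated values for other proteins. Direct melting remains appropriate when chelation leaves Tm unchanged, and a true metalloprotein needs its native metal.

Treating both protein and ligand is a workable approach, and the conditions below are the first ones to try.

1. Split the protein and ligand stocks, and keep half of each untreated.
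2. Wash Chelex and equilibrate it in assay buffer until the pH holds, because fresh resin is alkaline.
3. Treat protein, buffer and ligand separately, starting with about 50 mg of resin per mL and an hour of gentle mixing. A 0.1 mol% metal impurity in 10 mM ligand supplies 10 µM metal.
4. Remove the resin, use metal-free plastic, and recheck pH and protein concentration.
5. Melt treated and untreated protein, with and without the corresponding ligand, in triplicate at matched concentration and ramp rate. Repeat at every pH you will report.
6. Calculate the treatment effect as Tm(untreated) − Tm(treated), and the ligand shift as Tm(treated, with ligand) − Tm(treated, alone).

If your treatment effect exceeds replicate scatter, melt untreated protein with about 1 mM pH-matched EDTA, and treated protein with about one equivalent of zinc. A similar drop with EDTA and recovery with zinc support metal removal; otherwise, examine other metals, pH and protein damage before trusting the treated value.

By default, run the paired comparison for a non-metalloprotein and use the treated Tm as your baseline once any drop passes this check. State the treatment, and label untreated values "as purified".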